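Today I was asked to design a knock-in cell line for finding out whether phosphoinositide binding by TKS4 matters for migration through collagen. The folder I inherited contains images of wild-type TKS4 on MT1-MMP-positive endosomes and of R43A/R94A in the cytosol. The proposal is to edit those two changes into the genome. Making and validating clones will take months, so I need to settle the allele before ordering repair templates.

I need an allele that loses lipid binding and keeps the domain's other associations, and these images cannot establish that. In TKS5, R42A removes detectable lipid binding but mostly keeps MT1-MMP association and endosomal localisation. R93A does the reverse. Mutating TKS4 R43 and R94 gives the same localisation pattern, so the double edit could make me blame lipids for a migration defect caused by a lost partner.

R43A is my candidate, but homology is only a hypothesis. Before ordering, I will put both single mutants through lipid-binding assays and MT1-MMP co-immunoprecipitation, as full-length proteins and isolated PX domains. I should include liposomes, since strips can overlook residual binding.

Next I will measure endosomal intensity at matched expression. My independent checks will be wild type imaged through 15 minutes of 6 µM SAR405, and tail-deleted MT1-MMP in knockout cells.

If R43A proves selective, I will edit it in, with R94A as a separate comparison line. The precedent rests mainly on MT1-MMP overexpression, so I must recheck localisation in the clones.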